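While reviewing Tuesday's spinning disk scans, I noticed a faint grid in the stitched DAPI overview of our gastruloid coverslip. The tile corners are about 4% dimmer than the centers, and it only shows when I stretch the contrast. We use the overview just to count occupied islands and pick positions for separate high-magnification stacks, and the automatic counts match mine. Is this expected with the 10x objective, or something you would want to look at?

Yes, that's expected, and it doesn't need looking at. Illumination and light collection fall off slightly toward the corners of each field, and stitching repeats that pattern as a grid. A 4% drop is very good for a spinning disk at 10x. Your counts agree and the stacks are acquired separately, so carry on as you are.

If you ever want the overview for a figure, flat-field correction before stitching should remove the grid.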